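When can one system's performance set the budget for another? In sequencing avian reovirus, a culture-adapted control yields plentiful viral reads, possibly because it grows to higher titer. Field isolates prepared identically yield mostly host material, so a run sized from the control leaves them short of data.

Storage schedules can fail similarly. The pH rule for simple esters promises that mild acid will greatly prolong the life of dimethylaminoethyl acrylate polymers. They degrade much sooner, probably because adjacent amino groups alter local conditions. In both cases, sound arithmetic rests on another system's rate.

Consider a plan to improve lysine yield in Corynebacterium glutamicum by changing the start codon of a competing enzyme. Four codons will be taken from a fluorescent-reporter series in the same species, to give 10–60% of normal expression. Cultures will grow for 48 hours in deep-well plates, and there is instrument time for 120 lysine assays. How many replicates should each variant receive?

The allocation depends on values imported from a different case, and these predict that case's behaviour. The reporter corresponds to the adapted virus or simple ester, and the enzyme gene to the material actually being handled. Thirty replicates each could precisely measure four variants that all miss the intended range. No safety factor helps here, since expression might be either higher or lower than listed.

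In E. coli, a start codon's strength can vary severalfold between genes, and the order can change too. This is a reason for suspicion in Corynebacterium, which measuring enzyme protein across the four variants would test. Spend the assays on breadth first. Randomize the enzyme's own start to NNN and assay about 100 colonies once, with four parent cultures. Sequence and rebuild the best three, then use the last 16 assays to compare them with the parent in quadruplicate.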